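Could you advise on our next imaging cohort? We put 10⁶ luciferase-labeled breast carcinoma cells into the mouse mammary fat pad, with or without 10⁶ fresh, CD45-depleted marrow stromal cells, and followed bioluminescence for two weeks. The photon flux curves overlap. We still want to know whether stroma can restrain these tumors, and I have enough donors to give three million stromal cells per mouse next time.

Go down to 10⁵ stromal cells first. Fresh marrow stroma can lose its suppressive effect as you add more. A tenth of the tumor cell number can work well, while matching it does little and doubling it does nothing detectable. Imaging would miss the effect just as weighing would, so three million could simply give you more overlapping curves.

Keep the tumor inoculum, cell preparation, and imaging settings unchanged. Assign about twelve mice each to no stroma, 10⁵, 10⁶, and 2 × 10⁶ stromal cells, naming 10⁵ versus none as the main contrast. Add a group with 10⁵ CD45-positive cells for specificity. At two weeks, weigh the tumors to verify that any drop in light reflects less tumor, then repeat the best dose with a new isolation.

Low doses can work in the fat pad, but evidence for the decline at higher doses is limited to one melanoma model, and laboratories disagree about stromal suppression. Treat this titration as your check on whether it holds for your line.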